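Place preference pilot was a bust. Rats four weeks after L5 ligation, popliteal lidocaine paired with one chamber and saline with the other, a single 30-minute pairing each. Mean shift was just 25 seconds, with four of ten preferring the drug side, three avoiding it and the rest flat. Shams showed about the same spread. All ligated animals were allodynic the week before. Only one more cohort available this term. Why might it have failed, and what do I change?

My best bet is that the block didn't provide enough relief to be rewarding. Popliteal lidocaine silences input from much of the paw, including spared L4 fibers, but the injured L5 stump and ganglion lie well proximal and keep firing. It also leaves a numb, weak foot, which may offset any benefit. Allodynia shows evoked hypersensitivity, whereas place preference depends on relieving ongoing pain.

The next possibility is an incomplete or mistimed block. Check this in the pilot rats, if you still have them, by measuring toe spread and von Frey thresholds at 5, 15, 30 and 60 minutes after injection. The third is assay noise, which the similar spread in shams suggests. Plot each shift against baseline preference, and use the pilot's standard deviation to size the next cohort. Ten rats could easily miss a modest effect, and I wouldn't read the four versus three split as subgroups.

For the last cohort, I'd include intrathecal clonidine, 10 µg, as a positive control, since it is established to produce preference in spinal nerve ligated rats but not shams. Aim for about 12 per group, with ligated and sham animals for each drug. If numbers won't stretch and the peripheral question is essential, drop the clonidine shams. If you mainly need a working assay, run clonidine alone. Allow at least a week after catheter placement, and confirm allodynia just before conditioning.

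Give three days of apparatus exposure, exclude rats spending over 80% or under 20% of baseline time in a pairing chamber, and counterbalance assignments. Use three conditioning days, with saline in the morning and drug at least four hours later, placing rats in the chamber immediately for 30 minutes so that relief begins there. Test drug-free for 15 minutes the next day.

If clonidine works and a verified popliteal block doesn't, you have an interpretable result: distal block isn't rewarding under these conditions, although numbness remains a caveat. If both fail, suspect the assay or weak ongoing pain at four weeks.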